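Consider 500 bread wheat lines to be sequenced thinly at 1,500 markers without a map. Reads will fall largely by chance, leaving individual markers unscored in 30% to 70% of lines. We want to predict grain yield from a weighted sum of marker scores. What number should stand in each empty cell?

Shared ancestry correlates markers, so observed calls inform unobserved ones. Assuming additive effects, genetic value is g = Σxⱼbⱼ. For given effects b, its expectation is ΣE[xⱼ | observed calls]bⱼ, so each gap needs a conditional mean. A column mean drops the conditioning, and more gaps mean more affected terms.

Approximate those conditional means by iteratively fitting random forests to each marker from the others, without phenotypes or rounding. The algebra guarantees no gain, but in wheat the gain is largest under heavy missingness, where recovery is worst. Keep all 1,500 markers and use the forests despite low masked-call R².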